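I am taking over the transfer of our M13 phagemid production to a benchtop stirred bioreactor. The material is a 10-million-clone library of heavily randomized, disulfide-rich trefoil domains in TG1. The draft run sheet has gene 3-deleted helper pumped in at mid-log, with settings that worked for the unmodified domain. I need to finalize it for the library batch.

A superinfected library can yield several logs less than its parent scaffold. The suspected, unproven cause is harmful variants spreading through F pili, which TG1 can also make in a reactor. I'll therefore test the actual library at small scale first. If it yields poorly, I'll purify its plasmids and electroporate them into F-negative DH5alpha already harboring the helper genome, collecting at least 30 million transformants. Those cells will produce overnight at 32°C under double selection, and I'll confirm the reactor's yield. TG1 will then serve only for cloning, titering and recovery.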